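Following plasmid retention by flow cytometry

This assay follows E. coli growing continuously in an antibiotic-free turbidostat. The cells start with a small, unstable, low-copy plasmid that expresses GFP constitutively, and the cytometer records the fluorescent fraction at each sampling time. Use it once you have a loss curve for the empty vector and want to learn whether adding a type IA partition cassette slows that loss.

1. Flank the cassette, including parS, with symmetric, high-affinity lac operators, keeping gfp, the marker and all replication functions outside. Otherwise, spreading ParB can silence them, causing apparent or real loss.
2. Add lacIq to the backbone. This is essential, because operators need abundant bound LacI to obstruct ParB. Without it, an active cassette can appear inactive.
3. Keep lac inducers out of the feed, since they release LacI.
4. Compare cassette and empty vectors with and without lacIq, checking fluorescence against plating, because this barrier has had little validation.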